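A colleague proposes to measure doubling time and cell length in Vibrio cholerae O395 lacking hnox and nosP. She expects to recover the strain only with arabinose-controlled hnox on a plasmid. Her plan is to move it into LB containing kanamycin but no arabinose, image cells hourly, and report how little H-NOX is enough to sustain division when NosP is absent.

Her report would credit trace H-NOX with sustaining division that needs none. Cured of the plasmid, this double mutant grows about as well as wild type.

She should passage it without kanamycin and replica plate to recover sensitive clones, sequencing the genome before and afterward. The mutant carries an unintended nadC deletion. Restoring that gene leaves growth unaffected, but she should check cell length with nadC restored and with nadC alone deleted. Replace the withdrawal series with imaging of the verified null, wild type and single mutants in plain LB.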